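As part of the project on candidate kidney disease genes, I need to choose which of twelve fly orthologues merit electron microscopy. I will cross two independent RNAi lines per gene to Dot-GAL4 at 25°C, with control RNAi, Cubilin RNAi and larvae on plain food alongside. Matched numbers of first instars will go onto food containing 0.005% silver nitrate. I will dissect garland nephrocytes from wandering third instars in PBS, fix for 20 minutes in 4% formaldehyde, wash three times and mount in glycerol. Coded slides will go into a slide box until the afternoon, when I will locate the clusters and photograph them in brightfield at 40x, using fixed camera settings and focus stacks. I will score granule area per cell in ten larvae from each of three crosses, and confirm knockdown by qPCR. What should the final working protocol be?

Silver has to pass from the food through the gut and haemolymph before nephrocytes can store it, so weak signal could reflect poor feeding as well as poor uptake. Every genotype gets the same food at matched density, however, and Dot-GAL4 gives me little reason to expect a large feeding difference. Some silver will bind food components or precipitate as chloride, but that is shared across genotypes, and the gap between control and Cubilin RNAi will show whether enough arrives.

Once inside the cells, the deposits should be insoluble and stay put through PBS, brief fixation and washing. Retaining silver is only useful if I can see it, though. What makes these deposits visible, and is that the same in every sample? Limited experimental evidence suggests something that theory alone would not tell me: the inclusions may be only pale yellow until ultraviolet light turns them a lasting brown. Photographing straight from the box could make normal cells resemble poorly loaded ones.

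I will prepare the slides as planned, then develop every cluster before imaging. I will start from ten seconds of mercury-lamp light through the DAPI cube, using before-and-after photographs of a spare silver-fed control to confirm the change and find where darkening levels off. That timed dose will apply to all genotypes and the plain-food larvae. I will locate cells in brightfield, because searching by fluorescence would expose them unevenly.

Camera settings will be fixed on a developed control, followed by stacking and blind scoring. Genes with verified knockdown and reduced granule area in both lines will go forward.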